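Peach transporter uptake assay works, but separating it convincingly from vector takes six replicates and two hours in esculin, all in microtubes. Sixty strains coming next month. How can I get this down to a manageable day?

Move to 96-well plates, and spend one pilot day improving the signal so that three independent transformants per strain are enough. Sixty strains then fit on three plates, each with its own vector, peach reference and cell-free wells. With all three incubating together, even two hours is manageable.

For the pilot, compare peach and vector, ideally alongside AtSUC2 or StSUT1:

- Test 1, 2, 4 and 8 mM esculin at pH 5 first, checking that it stays dissolved. If yours is a low-affinity SUT4 type, the usual 1 mM can leave it barely above background. More esculin does not help every transporter and can raise background, so include vector at each concentration and confirm that 20 mM sucrose lowers uptake more than sorbitol does. Expect only partial inhibition at 8 mM.
- Then test pH 4, 5 and 6, since proton-coupled uptake usually improves in acid, though the optimum varies.
- Try 30, 60 and 120 minutes, with and without 10 mM glucose to energise the cells. Choose the best separation relative to scatter.
- Compare two and three washes. High, variable vector readings usually mean carryover.

For the screen, I would start from this:

1. Grow 1 mL cultures in selective medium in deep-well blocks overnight, timed to reach log phase in the morning.
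2. Transfer about one OD600 unit per well to V-bottom plates and spin at 2,000 g for three minutes.
3. Resuspend in 200 µL of esculin in 25 mM sodium phosphate, using the pilot's best conditions, and shake at 30 °C.
4. Wash with ice-cold buffer using a multichannel pipette, staggering plates by 15 minutes.
5. Resuspend in black plates and read near 367 nm excitation and 454 nm emission. Divide by OD600, measured on a dilution, and subtract the vector value.

Keep the reading buffer identical throughout, because esculin fluorescence depends on pH. If pellet loss causes scatter, filter plates on a vacuum manifold are quicker and more consistent.

Should the signal stay marginal, try a flow cytometer with a UV or violet laser, which separates bright cells from the background. Otherwise, keep the two hours, screen in triplicate and save six replicates for the borderline strains.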